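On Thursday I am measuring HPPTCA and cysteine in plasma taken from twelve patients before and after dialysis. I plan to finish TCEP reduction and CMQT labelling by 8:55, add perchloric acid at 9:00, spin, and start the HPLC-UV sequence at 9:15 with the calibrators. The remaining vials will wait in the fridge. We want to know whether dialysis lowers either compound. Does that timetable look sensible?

Leave all the acidified tubes, calibrators included, at room temperature until 14:00, and only then spin and inject. Do not refrigerate or neutralize them meanwhile. Excess CMQT tags HPPTCA slowly once the acid is in, so the peak needs about five hours to mature and then keeps for at least 48. Cysteine is practically unaffected. Calibrators run at 9:15 would be barely labelled, exaggerating later patient values. Only one laboratory has established this timing, so check it beforehand by reinjecting one preparation every hour and once the day after.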